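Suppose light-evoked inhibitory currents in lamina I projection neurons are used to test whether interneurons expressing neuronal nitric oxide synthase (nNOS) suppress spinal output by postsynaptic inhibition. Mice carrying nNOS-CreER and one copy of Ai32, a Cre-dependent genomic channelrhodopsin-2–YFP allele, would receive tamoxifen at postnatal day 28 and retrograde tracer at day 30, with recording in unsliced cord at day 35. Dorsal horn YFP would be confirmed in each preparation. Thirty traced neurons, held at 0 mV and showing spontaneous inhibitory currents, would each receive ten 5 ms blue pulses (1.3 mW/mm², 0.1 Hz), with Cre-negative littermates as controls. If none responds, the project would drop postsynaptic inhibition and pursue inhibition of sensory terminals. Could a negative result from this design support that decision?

A negative result would be informative only if the interneurons released transmitter and you could detect its effect. Detection looks reasonable, since holding at 0 mV gives chloride currents a good driving force with a low-chloride internal solution, and spontaneous events show that you can record them. Sampling is also adequate for a common connection: if one in ten projection neurons received detectable input, you would miss it in all thirty only about 4% of the time.

Those spontaneous currents can come from any inhibitory neuron, though, so they say nothing about whether light recruits the nNOS cells. Cre-negative littermates control for light artefacts, but would look exactly like Cre-positive mice in which stimulation failed. YFP confirms expression without showing that there is enough channel to reach spike threshold.

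That gap matters here. You have one genomic copy of channelrhodopsin and at most seven days for recombination, protein accumulation and delivery along axons, so expression may be well below its eventual level. Your 1.3 mW/mm² is only around the half-activating intensity for the channel before any tissue losses. In unsliced cord, blue light scatters on its way to interneurons in laminae II and III, beneath the cells you record, and a dim 5 ms pulse allows little time to charge their membranes. Spacing pulses ten seconds apart limits desensitisation, but repetition cannot rescue a subthreshold stimulus. You could plausibly get thirty silent neurons despite a strong connection.

As designed, then, a negative result would not justify dropping postsynaptic inhibition, nor would it favour inhibition of sensory terminals. First record from YFP-positive interneurons at representative depths in the same unsliced preparation, preferably cell-attached, and establish that your pulses reliably evoke spikes. Increase the light or the interval after tamoxifen until they do, and only then collect the thirty projection neurons.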